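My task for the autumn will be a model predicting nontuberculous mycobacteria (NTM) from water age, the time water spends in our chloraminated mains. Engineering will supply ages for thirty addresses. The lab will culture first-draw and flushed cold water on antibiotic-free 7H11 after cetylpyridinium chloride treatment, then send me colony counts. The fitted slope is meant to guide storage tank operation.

Above all, I must get colonies stained and identified before the plates are thrown out. With this culture method, one chloraminated utility's low-count buildings produce mostly NTM, but under a tenth of first-draw isolates at its highest-count taps are confirmed by MALDI-TOF mass spectrometry. I can't assume that we match it, but an error concentrated in the largest values could distort my slope, and no common correction factor would repair it.

I'll request acid-fast stains, which pick out mycobacteria and a few relatives, on some 20 random colonies per flush stage, with an NTM control. Where nearly all stain and a handful identify as NTM, I'll use the counts unchanged.

Elsewhere I need MALDI-TOF on a random selection of at least 10% of each sample's colonies, plus rpoB sequencing of acid-fast isolates left unmatched. Each count then gets multiplied by its own ratio of NTM to isolates analyzed. I'll also record unresolved picks and those that fail to regrow.

Engineering mustn't read low adjusted points as water with little NTM. I'll show raw and adjusted fits together and describe the latter as predicting only what we can culture and identify.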